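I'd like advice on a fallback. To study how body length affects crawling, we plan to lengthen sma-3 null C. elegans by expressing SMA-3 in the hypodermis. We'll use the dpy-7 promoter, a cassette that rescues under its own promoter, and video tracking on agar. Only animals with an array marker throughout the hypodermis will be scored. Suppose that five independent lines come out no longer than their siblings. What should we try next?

Patchy inheritance of the array is the usual suspect, but scoring only animals marked throughout the tissue makes it a poor explanation. What your five lines would still share is a control sequence taken from a gene with a very different job. Such a sequence brings along its own timetable, and if that suits the new protein badly, independent lines will simply repeat the failure.

In your case the donor gene encodes a cuticle collagen. The dpy-7 and rol-6 promoters can work well enough in the hypodermis to repair a collagen defect and still give no length rescue with a Smad. Possibly their molt-linked pulses leave too little SMA-3 when growth calls for it, although that is unproven. You might then give up on a perfectly usable way of making longer animals.

Move the same cassette to the elt-3 promoter next. Experience differs between labs, and dpy-7 has rescued in some, so compare the two directly, using native-promoter lines to show how much length is attainable. Rescue from elt-3 is likely to be partial.

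Keep the dpy-7 plasmid, too. Inject pharyngeal constructs, with myo-2 and marg-1 driving sma-3, both with and without it. The rol-6 construct can add considerable length this way despite failing alone, and this comparison should show whether yours does likewise. Measure against siblings at about 120 hours at 20°C, once all are laying, and then choose lines for tracking.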